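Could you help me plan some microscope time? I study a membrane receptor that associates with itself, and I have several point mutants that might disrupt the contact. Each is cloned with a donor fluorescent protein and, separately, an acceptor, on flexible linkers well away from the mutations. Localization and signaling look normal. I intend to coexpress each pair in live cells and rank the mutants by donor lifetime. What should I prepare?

Prepare two transfections per variant in every session, one with its donor alone and one with its donor and matching acceptor. Raw lifetimes cannot give you a ranking, and a wild-type reference will not rescue it. Even a well-behaved mutant can have a baseline displaced by as much as your whole FRET signal. We don't know why or how commonly, so look at yours directly.

1. Image the donor-only dishes first, keeping compartment and settings fixed. Sequence any outlier and take its emission spectrum. If that has moved, revisit crosstalk, detection corrections and the Förster radius.
2. Divide each variant's amplitude-weighted lifetime with acceptor by its own lifetime without acceptor, and subtract the ratio from one. Compare these efficiencies.
3. Titrate donor to acceptor from 1:1 to 1:40, measuring real expression and keeping surface density low. Include a non-interacting membrane protein to gauge crowding.
4. Test your conclusions by co-immunoprecipitation.

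A mutant with lower efficiency may still dimerize. Save the full decays, because cell averages cannot separate dimers from larger assemblies.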